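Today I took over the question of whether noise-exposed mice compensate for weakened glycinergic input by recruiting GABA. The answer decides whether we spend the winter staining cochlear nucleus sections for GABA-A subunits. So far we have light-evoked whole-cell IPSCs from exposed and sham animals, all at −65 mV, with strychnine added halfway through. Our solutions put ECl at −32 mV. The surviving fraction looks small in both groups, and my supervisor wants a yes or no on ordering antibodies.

I should measure both components across voltage in every cell and compare slope conductances before we decide. A surviving current reflects driving force as well as open receptors:

I_GABA/I_gly = (g_GABA/g_gly) × (V − E_GABA)/(V − E_gly).

Dialysis does not guarantee that the last factor equals one. The reversals may lie 10–15 mV apart and up to around 30 mV more negative than our solutions predict. At −65 mV, GABA could be nearly invisible in both groups, and we could abandon a real effect.

For new recordings I will use a caesium internal containing QX-314. Commands will cover −105 to +15 mV in random order, spaced by 10 mV and lasting 800 ms, with the flash 600 ms in. Each gets four repeats, allowing 10 seconds between trials. The series runs in control, in strychnine, and finally in strychnine plus gabazine, which should eliminate the response.

For analysis, I will mask roughly 100 ms containing the IPSC, fit a cubic to the baseline on either side, and subtract it. My measurement is the mean current 4–20 ms after light onset. From each command voltage I subtract the junction potential and the product of total current and uncompensated series resistance. Splines then let me take control minus strychnine at matching voltages for glycine, leaving the strychnine curve as GABA. I read reversals where the curves cross zero and conductances from their slopes at −60 mV. The quantity to compare between groups is each cell's g_GABA/(g_GABA + g_gly), alongside g_GABA itself, since losing glycine alone would raise the share.

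Flash duration must be fixed and reported, because longer flashes favour GABA. Distal inputs may still be underestimated. Not every lab finds different reversals, so I will check ours in both groups and cross-check the ratios at +15 mV. The antibody order can wait for that.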